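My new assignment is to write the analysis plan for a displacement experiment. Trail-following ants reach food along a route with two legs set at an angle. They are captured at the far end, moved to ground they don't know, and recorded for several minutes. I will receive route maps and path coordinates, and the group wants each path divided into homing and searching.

Dividing at the first sharp turn would be quick, but I could be labelling the second leg of the trip as search. Ants can change legs with neither trail chemicals nor recognisable surroundings, apparently prompted by path integration. What I need most is their direction after turning.

I'll read the inbound bearings off the maps and segment the paths wherever a turn exceeds 60° and lasts at least 20 cm. Each segment gets a heading from its own starting point. Working through them in order, I'll apply a Rayleigh test, multiplying the number of ants by the squared mean resultant length.

Where there is a common direction, I'll check which bearings its 95% confidence interval covers. The inner leg would support retracing, while the release point would suggest backtracking. I'll also compare headings with the fictive nest's bearing from each turn. Scatter is compatible with search, provided I have enough ants.

I won't insist that runs reach the bend, as two-fifths to four-fifths of that distance can be enough. Support for all this is limited to one species, so our headings must decide. Any track ending at the turn gets labelled only as a reorientation.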